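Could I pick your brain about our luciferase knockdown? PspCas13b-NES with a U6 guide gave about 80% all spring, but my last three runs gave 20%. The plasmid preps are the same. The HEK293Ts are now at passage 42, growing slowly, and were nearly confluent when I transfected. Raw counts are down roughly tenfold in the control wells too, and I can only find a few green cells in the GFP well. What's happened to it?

Your transfection has collapsed, most likely because the cells are old and overcrowded. Their slow growth also makes mycoplasma worth checking. With so little delivery, the 20% says little about your guide.

1. Test the culture for mycoplasma, and discard it if positive.
2. Thaw an early vial, ideally below passage 20, and give it two or three passages in fresh medium.
3. Seed about 20,000 cells per well of a 96-well plate and transfect the next day at 60 to 80% confluence.
4. Run GFP alone first, looking for at least 70% green cells by 48 hours, then repeat with your spring conditions.

If fresh cells also transfect poorly, replace the transfection reagent and Opti-MEM. Once they're working, freeze plenty of vials and restart from one every couple of months.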